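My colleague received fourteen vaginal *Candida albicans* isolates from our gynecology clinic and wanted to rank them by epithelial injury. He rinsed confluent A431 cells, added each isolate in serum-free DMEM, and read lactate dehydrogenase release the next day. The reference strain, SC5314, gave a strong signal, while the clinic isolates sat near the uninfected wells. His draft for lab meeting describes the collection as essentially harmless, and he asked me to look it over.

Readings like these arise when the medium holds back hyphae, which deliver the damaging toxin candidalysin. Serum-free DMEM leaves most vaginal isolates as yeasts or short germ tubes. SC5314 filaments unusually readily, so its success cannot vouch for the others.

I advised withholding the conclusion and repeating the infection with both cells and yeasts in serum-free, phenol red-free RPMI-1640. One yeast per 100 epithelial cells for 24 hours is enough to separate isolates. He should look for hyphae and reproducible release above background, expecting roughly a tenth to a third of SC5314's damage.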